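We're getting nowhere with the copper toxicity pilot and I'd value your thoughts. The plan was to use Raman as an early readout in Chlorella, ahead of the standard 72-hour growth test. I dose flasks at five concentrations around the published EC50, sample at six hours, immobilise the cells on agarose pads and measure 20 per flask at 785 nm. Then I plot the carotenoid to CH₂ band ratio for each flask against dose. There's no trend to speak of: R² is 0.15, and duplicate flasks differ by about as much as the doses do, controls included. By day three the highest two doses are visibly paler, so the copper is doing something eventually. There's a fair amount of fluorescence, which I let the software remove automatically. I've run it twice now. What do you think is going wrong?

My best bet is that measurement scatter is burying a small six-hour effect. With duplicate controls disagreeing that much, you can't yet tell whether there is a trend.

I'd suspect the ratio first. The CH₂ band is weak beside the carotenoids, so small errors in removing chlorophyll fluorescence can swing it widely. Overlay the fitted baselines on your raw spectra and see whether the ratio tracks background height. Then reprocess with fixed local baselines, averaging each flask's spectra before dividing.

Next come bleaching and focus. Take ten consecutive spectra of one cell, and reduce the power if the carotenoid bands fade. If moving the spot changes the ratio, average several positions per cell, since you're catching different amounts of chloroplast.

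The flasks may also really differ, because pigment and lipid follow light and cell cycle. Measure three pads from one control flask. If they agree while flasks don't, use one exponential inoculum, rotate flask positions and sample at a fixed time of day.

Then run just controls and your top dose in triplicate at 6, 24 and 48 hours, in random order, with a pigment extract alongside. Paler flasks may simply hold fewer cells, so count them too. If the ratio still doesn't move, chlorophyll fluorescence yield (Fv/Fm) is a better established early readout.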